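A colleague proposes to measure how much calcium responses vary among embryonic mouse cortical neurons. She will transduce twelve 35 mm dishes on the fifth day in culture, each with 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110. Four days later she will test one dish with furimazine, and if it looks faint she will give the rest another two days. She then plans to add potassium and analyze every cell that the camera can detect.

Each trace in this experiment comes from sensor molecules consuming a substrate and giving off more light when calcium rises. One neuron supplies few photons, so accumulating more sensor seems sensible. However, neurons overexpressing Orange CaMBI 110 develop fluorescent puncta, and those neurons produce little light with furimazine and do not react to stimulation. Why they fail is unresolved. At her dose, day 4 is usable, but aggregation is extensive by day 5.

Her fallback would thus move the recording past the useful period. Analyzing every detectable cell would also mix flat traces from punctate neurons into what she reports as natural variation.

The most valuable revision is to express BRIC instead and supply 100 µM diphenylterazine. It produces no puncta with this protocol, and it outperforms Orange CaMBI 110 in response size even after punctate cells are set aside.

Should she need the orange sensor, the procedure should read as follows.

1. Commit the main dishes to day 4 after transduction.
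2. Photograph each field in fluorescence and reject punctate cells before anyone inspects the responses.
3. Apply 100 µM furimazine, record a baseline, and depolarize at about 30 mM final potassium. For a bath containing 5 mM, an equal volume of 55 mM solution achieves this, and it should carry the same concentration of substrate.
4. Report rejected cells as a fraction of all cells scored.
5. Follow spare dishes by fluorescence on days 3, 4 and 5, counting both classes. Where they occur together, add furimazine followed by potassium and compare neighbors in a single field.

A faint test dish should prompt a search for puncta. Further incubation is reasonable only while cells remain diffuse and responsive, and a largely punctate culture should be replaced.

I recommend that she remove the automatic two-day extension and run the twelve dishes with BRIC.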